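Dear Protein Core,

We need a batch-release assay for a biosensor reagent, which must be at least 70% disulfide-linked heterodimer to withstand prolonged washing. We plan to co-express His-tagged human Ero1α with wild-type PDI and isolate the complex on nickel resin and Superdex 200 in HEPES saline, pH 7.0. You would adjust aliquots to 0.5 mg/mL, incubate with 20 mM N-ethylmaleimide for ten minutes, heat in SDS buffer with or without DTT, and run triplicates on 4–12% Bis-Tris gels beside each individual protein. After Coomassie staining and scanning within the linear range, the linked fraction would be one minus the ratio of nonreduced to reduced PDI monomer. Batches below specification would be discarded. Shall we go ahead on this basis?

The calculation assumes that linked PDI stays linked until electrophoresis and that all PDI missing from the monomer band belongs to the heterodimer. Noncovalent complexes surviving purification pose little difficulty, because SDS separates them. Comparing PDI with itself also largely avoids differences in Coomassie binding.

The bond's survival is less certain. Wild-type PDI retains the partner cysteine that can attack a mixed disulfide and release Ero1α. N-ethylmaleimide at 20 mM should rapidly block exposed thiols at pH 7.0, but it may not reach one buried in the folded complex. On heating in SDS, that neighbouring cysteine could resolve the linkage before being alkylated. Alkylation could also drain an exchanging population towards the unlinked form. Either route would create monomer during preparation and reproducibly fail a good batch, without anything unusual appearing in the individual protein lanes. Acid quenching suppresses this exchange while the proteins unfold.

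Errors can also run the other way. PDI in disulfide-linked homodimers or larger species returns to monomer with DTT and is counted as heterodimer. Superdex 200 should remove large aggregates, but not similarly sized dimers. Moreover, Ero1α and PDI have similar masses, and reduction slows Ero1α, potentially moving it into the PDI band and inflating the denominator. The planned gels and individual proteins should make overlap or extra bands visible, but the formula does not correct for them.

I would proceed with two precautions before discarding any batch. First, compare the proposed preparation with cold trichloroacetic acid quenching followed by resuspension in buffered SDS containing N-ethylmaleimide, adopting the latter if it preserves more heterodimer. Second, require the calculated fraction to agree with the heterodimer band's share of the nonreduced lane, allowing for free Ero1α. Bond loss during preparation is a credible risk, though its size is uncertain and it matters most near the 70% threshold.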